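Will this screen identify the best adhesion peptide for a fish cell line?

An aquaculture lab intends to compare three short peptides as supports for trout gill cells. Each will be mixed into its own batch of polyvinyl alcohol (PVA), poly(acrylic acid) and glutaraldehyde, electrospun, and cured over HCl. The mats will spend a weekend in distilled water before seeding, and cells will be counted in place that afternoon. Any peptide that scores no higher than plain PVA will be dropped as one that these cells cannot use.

Washing in water and counting undisturbed wells is the customary routine, but it can make you discard a good peptide. Short peptides blended into these fibers escape into water over roughly a day, while the mat continues to look sound. Cells then clump or come off. Undisturbed counts also include loosely settled cells, which can conceal real differences. A tie with plain PVA would therefore say little about what the cells can use.

The main correction is to replace the water with NaOH, which retains the peptide by a mechanism that is not understood.

1. Stir each peptide at 100 µg/mL into 10% w/v PVA and 0.2% w/v poly(acrylic acid) for 12 hours at 85 °C. Make a peptide-free batch too.
2. Cool to 25 °C, bring glutaraldehyde to 2%, and spin. Heat for 40 seconds at 60 °C and cure for 2 minutes in HCl vapor.
3. Before any water wash, put half of each batch in 1 M NaOH for 12 hours at room temperature. Give the other half 12 hours in water.
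4. Wash everything in culture medium until all groups hold the same normal pH.
5. Seed, allow a few hours, shake for 10 minutes at 50 rpm, and measure the cells still attached.

The benefit holds for several short peptides and cell types, and these controls will show whether it extends to your trout cells. A gain confined to peptide plus NaOH means that the treatment works. If plain PVA gains just as much from NaOH, that points to a surface effect. If the peptide helps equally after water, follow it through the whole culture period before omitting NaOH, since leaching and clumping accumulate.

An alkali-sensitive candidate needs its own stability and retention check before you reject it. For the others, keep the loading fixed, since extra peptide cannot replace the treatment, and rank them by their gain over NaOH-treated plain PVA after shaking.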